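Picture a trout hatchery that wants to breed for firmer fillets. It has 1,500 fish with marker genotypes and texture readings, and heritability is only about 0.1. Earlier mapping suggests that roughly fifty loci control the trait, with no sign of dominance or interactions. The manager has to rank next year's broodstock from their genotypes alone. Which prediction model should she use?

Most of you would choose GBLUP, since the trait is additive and the records are few and noisy. But count the loci first. GBLUP gives every marker the same prior variance, whereas a random forest can concentrate on the few large loci. With about fifty loci, a tuned forest can win, and a small reference population and low heritability favour it. Add loci and its accuracy falls while GBLUP's barely moves. This rests on limited simulation evidence, so tune a forest on separate data, then compare both models' accuracy in a later generation.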